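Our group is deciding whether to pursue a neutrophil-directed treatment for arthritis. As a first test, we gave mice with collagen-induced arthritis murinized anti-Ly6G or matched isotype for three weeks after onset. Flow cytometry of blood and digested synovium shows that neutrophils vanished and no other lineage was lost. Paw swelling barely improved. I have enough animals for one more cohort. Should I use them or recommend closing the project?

Check whether monocytes increased, and reserve that cohort for a different depletion regimen if they did. Murinized anti-Ly6G can clear neutrophils while driving monocytes up, which a search for lost lineages overlooks. Those extra cells might sustain the swelling. The evidence is slim and comes mainly from skin, so you need measurements from joints.

Obtain neutrophil and monocyte numbers per microliter and per joint, since percentages rise automatically when neutrophils go. Leave the masked Ly6G marker out of your gates. Express each count relative to arthritic isotype controls, with a confidence interval. Convincingly stable monocytes in both compartments remove this concern.

If they are elevated, run rat 1A8 against its own isotype. Bleed at baseline, a day after injections and before redosing, and collect synovium at the end. Confirm steady monocytes and lasting depletion, because the weaker rat antibody may fail over three weeks. Genetic neutropenia, checked identically, is the fallback.

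Unchanged swelling under both regimens, despite substantial synovial depletion, argues against your target. Improvement only with rat antibody suggests that monocytes concealed a benefit.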